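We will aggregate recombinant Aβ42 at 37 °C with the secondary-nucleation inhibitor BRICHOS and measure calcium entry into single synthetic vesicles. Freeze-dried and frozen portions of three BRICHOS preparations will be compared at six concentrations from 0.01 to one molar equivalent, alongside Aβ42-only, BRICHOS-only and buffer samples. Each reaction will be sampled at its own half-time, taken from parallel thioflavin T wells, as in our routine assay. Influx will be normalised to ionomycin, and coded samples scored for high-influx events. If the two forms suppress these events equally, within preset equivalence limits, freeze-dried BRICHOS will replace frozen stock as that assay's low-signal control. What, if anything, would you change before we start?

BRICHOS slows aggregation, so reactions sampled at their own half-times will have different ages. My first concern is whether that adjustment could erase a potency difference between the two forms. At half-time, each reaction has roughly the same fibril mass and remaining monomer, but oligomer production still depends on how much fibril surface BRICHOS covers. A weakened preparation should leave more surface active and give more influx. Sampling at a fixed time would instead mix inhibition with reaction progress, and would depart from the assay this control must serve.

Saturation could also make unequal stocks look alike, since both might reach background at one equivalent. However, six concentrations spanning a hundredfold range should include partial suppression, where lost activity would show. The Aβ42-only and buffer samples define the available window, and the thioflavin T half-times will already give a second view of potency.

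Freeze-drying could create protein aggregates that disturb membranes themselves, but the BRICHOS-only samples address that. It could also change the assembly state or soluble recovery of the chaperone. Those are consequences of the storage method being tested, so I would not correct them away. Residual salts seem a minor concern when portions of the same preparation are returned to their original volume and diluted into assay buffer.

The parallel wells contain dye that the sampled reactions presumably lack, so their timing might be slightly offset. I see no reason for that offset to favour either form. Ionomycin normalisation handles variation in vesicle loading, coding protects the scoring, and splitting three preparations keeps batch differences separate from storage effects. Preset equivalence limits also mean that noisy data should fail to establish a match.

I would start without changing the design. If both forms suppress high-influx events and meet your equivalence limits across the three preparations, adopt the freeze-dried material as the low-signal control. I cannot tell beforehand whether BRICHOS will survive your drying procedure, but I am fairly confident that this comparison will answer that practical question.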